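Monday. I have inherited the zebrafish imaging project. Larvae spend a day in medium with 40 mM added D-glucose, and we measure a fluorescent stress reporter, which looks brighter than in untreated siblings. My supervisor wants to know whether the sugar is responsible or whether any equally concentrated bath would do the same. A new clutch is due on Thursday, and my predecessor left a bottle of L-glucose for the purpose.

That bottle won't be enough. L-glucose tests the need for metabolism, but it is as chemically reactive as D-glucose and might brighten the reporter itself. I could then mistake a sugar response for an osmotic one.

I'll split Thursday's clutch among plain medium and 40 mM each of D-glucose, L-glucose and nonreducing sorbitol, then estimate each glucose's difference from sorbitol with a confidence interval. If all three brighten alike, osmolarity is likely. If both glucoses exceed sorbitol, osmolarity alone is a poor explanation. I can't predict which applies in fish.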